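Can a normal reading contain an abnormal one? Apparently so: kidney cells without the protein Rac1 have excess activity of RhoA, which controls contraction, just before they divide. Grind up an unsynchronized culture and the other cells mask it. Bulk measurements are poor witnesses for their minorities.

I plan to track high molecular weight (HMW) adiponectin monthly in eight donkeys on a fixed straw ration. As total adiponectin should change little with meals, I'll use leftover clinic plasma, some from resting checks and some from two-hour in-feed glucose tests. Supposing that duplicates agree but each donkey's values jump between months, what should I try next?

I'd have trusted a bulk property to hold for one component, whose swings the rest can absorb. Total adiponectin matches the mixed culture, and HMW the cells about to divide. In horses and ponies, the glucose meal raises HMW by roughly 20–50%, mechanism unknown, while the total looks constant. If donkeys do likewise, test months would masquerade as metabolic improvements.

That remains a suspicion, so I'd assay same-day pre-meal and two-hour pairs and compare their differences with the monthly jumps. Meanwhile, I'd keep post-test values out of the resting series, and take every new HMW sample before feeding, after at least three hours without forage or concentrates.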